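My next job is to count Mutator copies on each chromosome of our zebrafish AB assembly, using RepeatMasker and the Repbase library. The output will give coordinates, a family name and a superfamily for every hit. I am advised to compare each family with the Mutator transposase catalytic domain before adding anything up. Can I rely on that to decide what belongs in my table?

Yes, it tells me which families have support for the name, although a failure cannot exclude a decayed or nonautonomous element. I need it, because Repbase's supposedly autonomous zebrafish Mutator entries don't match Mutator transposases. Adding up labels could give me thousands of copies without one being confirmed.

I'll search six-frame translations of each consensus against trusted transposases from Mutator and other superfamilies, leaving my queries out of the references. Families whose catalytic domain best matches Mutator get counted, clear matches elsewhere get renamed, and unsupported hits get an "unconfirmed" column. If nothing passes, I'll write "none confirmed".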